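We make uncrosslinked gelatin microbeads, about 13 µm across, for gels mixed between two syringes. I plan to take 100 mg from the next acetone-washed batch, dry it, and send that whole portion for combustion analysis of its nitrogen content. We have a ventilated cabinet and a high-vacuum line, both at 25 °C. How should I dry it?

The way a powder is dried can alter how quickly it takes up liquid again, which matters when a short, timed operation follows. With these beads, high vacuum slows wetting and weakens a gel mixed immediately, probably because much of the shear arrives before the surfaces can bond.

For that to cost you anything, though, the dried beads have to meet water. Yours are going into a furnace, and their wetting speed has no bearing on how much nitrogen they contain.

Use the vacuum line, as is usual for analytical samples. Dry the portion to constant mass, cap it promptly in a tight vial, and send it off.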